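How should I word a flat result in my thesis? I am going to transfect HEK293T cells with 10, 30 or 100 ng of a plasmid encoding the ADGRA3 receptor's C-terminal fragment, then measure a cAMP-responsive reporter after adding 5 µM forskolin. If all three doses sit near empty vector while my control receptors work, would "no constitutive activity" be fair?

Reporter light reflects the combined inputs to adenylyl cyclase, which makes cAMP. Forskolin and Gs stimulate the enzyme, while Gi/o restrains it. Your fragment has both Gs-dependent and Gi/o-dependent effects, and in HEK293T cells at 5 µM they roughly balance. Even a whole DNA series therefore looks flat.

Repeat that series at 0, 5 and 50 µM forskolin for 5 hours, with an otherwise identical protocol. Run each point with and without 10 ng of pertussis toxin S1 plasmid, which uncouples Gi/o apart from Gz. In 96-well plates, include 30 ng reporter and fill to 140 ng with vector. Divide by vector wells treated the same way, keep your controls, and verify surface expression.

In your cell line, the fragment raises the signal when forskolin is omitted, and S1 uncovers a modest rise at 5 µM. Once you see that toxin effect or a reversal of direction, confirm with Gs knockout versus parental cells at 5 µM, and describe the flat curve as opposing activities masking each other.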